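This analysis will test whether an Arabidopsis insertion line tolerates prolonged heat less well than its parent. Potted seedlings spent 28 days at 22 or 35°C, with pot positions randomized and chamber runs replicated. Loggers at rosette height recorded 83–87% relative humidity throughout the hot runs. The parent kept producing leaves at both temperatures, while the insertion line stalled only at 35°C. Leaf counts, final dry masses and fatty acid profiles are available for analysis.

The usual approach reads poor growth in a hot chamber as heat sensitivity, which can mislead when potted Arabidopsis spends weeks above about 32°C in dry air. Near 60% relative humidity, even watered wild type may stall, probably from excessive water loss. Here, humidity at the plants stayed above the working minimum of 80%, and the parent kept growing. That concern does not apply, and the standard comparison will proceed.

We will model log dry mass using genotype, temperature and their interaction, with chamber run as a random effect. The interaction will estimate whether heat reduces growth proportionally more in the insertion line, and we will report it with a 95% confidence interval. Leaf counts will show when the lines diverged.

Fatty acid profiles will be summarized by the double bond index, Σ(mol% × number of double bonds)/100, and analyzed with the same predictors. A greater growth reduction in the insertion line will be interpreted as lower heat tolerance under the recorded conditions, with temperature and humidity both stated.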